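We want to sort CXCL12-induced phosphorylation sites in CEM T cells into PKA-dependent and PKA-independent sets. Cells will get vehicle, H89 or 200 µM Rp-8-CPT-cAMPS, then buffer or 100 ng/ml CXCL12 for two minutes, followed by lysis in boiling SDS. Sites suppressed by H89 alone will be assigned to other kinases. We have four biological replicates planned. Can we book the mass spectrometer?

Best answer: People will warn you about phosphatases after lysis, but boiling SDS deals with those. Look instead at your sorting rule, which assumes that a competitive antagonist is equally effective in quiet and activated cells.

Occupancy depends on the balance between a drug and the natural ligand for its site. Activation can tip that balance by generating more ligand, leaving the enzyme working in a sample labelled "inhibited".

Here the natural ligand is cAMP. You might expect a Gi-coupled receptor to lower it, but CXCL12 raises it within seconds in CEM cells, at least partly through calcium. H89 acts at the ATP site and avoids that contest. Real PKA sites could therefore land in your "other kinases" set in all four replicates.

For centrosomal actin loss, the antagonist fails at 100 ng/ml yet works at 25 ng/ml, probably because it has less cAMP to contend with. Whether your sites behave likewise needs a pilot. Keep the pretreatment at 200 µM for 30 minutes, run a descending CXCL12 series that includes 25 ng/ml, and blot for phosphorylated PKA substrates. Look for a dose giving clear induction that the antagonist reduces. Then book the run with both doses, and label sites sensitive only to H89 as unresolved until you have examined them under the weaker stimulus.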